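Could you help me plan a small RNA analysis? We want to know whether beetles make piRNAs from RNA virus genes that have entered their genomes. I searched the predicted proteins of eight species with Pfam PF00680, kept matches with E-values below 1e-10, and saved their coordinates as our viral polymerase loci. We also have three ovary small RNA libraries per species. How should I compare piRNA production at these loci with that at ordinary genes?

Settle the identity of those loci first. The alignment behind PF00680 has included reverse transcriptase (RT) relatives, so your cutoff does not guarantee a viral RNA-dependent RNA polymerase (RdRp). Retrotransposons encode RTs and are major piRNA sources, so any on your list could create the very enrichment you expect.

1. Make a tree of your release's source alignment, and recognize RdRp and RT groups by their well-annotated members.
2. Run hmmbuild on each group. If the alignment proves clean, skip splitting but still compare your candidates with RTs.
3. For each beetle protein, compute D = RdRp bit score − RT bit score. Retain positive D, setting aside near ties as judged from known RTs and RdRps withheld from training.
4. Remove strong RT BLAST matches and RT-like PalmScan cores. Require two further supports, such as an RdRp core and a Foldseek bit score above 100 against an RdRp.
5. Confirm beetle flanking DNA, and record the losses at every step.

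Then map your piRNA-sized reads and compare the surviving loci with ordinary genes, normalizing for length and library size.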